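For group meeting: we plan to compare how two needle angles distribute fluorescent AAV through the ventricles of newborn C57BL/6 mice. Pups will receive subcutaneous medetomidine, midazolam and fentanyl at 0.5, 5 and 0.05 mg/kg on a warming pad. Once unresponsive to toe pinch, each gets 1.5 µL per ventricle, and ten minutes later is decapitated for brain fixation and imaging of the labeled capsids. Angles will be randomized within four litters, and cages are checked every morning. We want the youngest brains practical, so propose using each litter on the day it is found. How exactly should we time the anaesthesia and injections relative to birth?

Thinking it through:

Morning checks mean that a newly found litter is anywhere from minutes to about 24 hours old. That spread could affect ventricular size and drug response, but randomizing angles within litters keeps it from systematically favouring either angle. A litter still being delivered is the exception, and can simply wait until the dam has finished and nursed.

The anaesthetic comes next. A pup weighing little more than a gram needs a diluted mixture for accurate dosing, and some can leak from the skin puncture. Onset may therefore vary, but the toe-pinch requirement prevents an underdosed pup from proceeding on the clock alone. Immature clearance and respiratory depression would matter greatly for recovery, as would maternal rejection. Here the pups are warmed and killed ten minutes after injection, which removes the recovery problems and limits the time for respiratory compromise.

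The vector can reflux along the track, enter tissue or flow onward through the ventricles. Those outcomes are largely what the angle comparison is meant to measure, and 1.5 µL per side is a customary neonatal volume. Unbound capsids may move or wash out during fixation, so the images will favour retained particles, but identical processing should preserve a useful comparison. Since the capsids themselves are labeled, no time is needed for expression.

Nothing here gives a convincing reason to postpone, and using each litter on the day it is found, as P0, should work. No exact hour after birth is required. Begin that morning once delivery is complete and the pups are pink with visible milk spots. Dose them individually in staggered order, allow roughly 10 to 15 minutes for induction, and inject only when the pinch response is absent and breathing remains regular. Decapitate ten minutes after the second ventricular injection, confirming that the pup remains unresponsive throughout.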